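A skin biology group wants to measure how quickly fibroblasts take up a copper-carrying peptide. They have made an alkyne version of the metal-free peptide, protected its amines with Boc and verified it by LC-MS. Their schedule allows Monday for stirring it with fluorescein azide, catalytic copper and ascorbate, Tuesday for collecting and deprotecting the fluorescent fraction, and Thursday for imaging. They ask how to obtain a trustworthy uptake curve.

**1. What most threatens the curve?**

The probe may never form. Even with its amines blocked, a copper-binding peptide may sequester the click catalyst through other groups. The fluorescent fraction could then be unreacted dye, whose uptake says nothing about the peptide.

**2. How should Monday's reaction change?**

It should contain a copper ligand from the outset. Combine 8 mM peptide with two equivalents of azide in DMF under argon. Reasonable trial loadings are 0.2 equivalents each of premixed copper(I) iodide and 2,2′-bipyridine, with 0.4 of sodium ascorbate. Examine it after two hours at room temperature, warming to 60°C if it lags. The benefit rests on limited evidence and is not seen everywhere, so test a small ligand-free portion too.

**3. What must be established before imaging?**

LC-MS must show alkyne consumption and a new peptide peak that absorbs like fluorescein, with a neutral mass equal to alkyne plus azide. Purify that peak on C18, remove Boc and purify again. Only with confirmed conjugate, free of loose dye, is fluorescence over time worth measuring.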